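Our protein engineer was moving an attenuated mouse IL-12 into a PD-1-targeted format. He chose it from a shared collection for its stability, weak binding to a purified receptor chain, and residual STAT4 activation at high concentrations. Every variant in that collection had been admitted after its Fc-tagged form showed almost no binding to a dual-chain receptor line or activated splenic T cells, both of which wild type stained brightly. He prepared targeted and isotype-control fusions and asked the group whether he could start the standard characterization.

He can go ahead. A choice based on potency and a purified chain is unreliable when the mutant still binds whole cells. With IL-12, that can happen when p35 is weakened while p40 goes on gripping IL-12Rβ1, so that an antibody merely duplicates an existing tether. The entry requirement for this collection excludes that situation. His variant has already lost binding to cells with the complete receptor, and he has seen that it can signal. There is no reason to repeat the binding work or change the payload.

The standard characterization is appropriate:

1. Run both fusions on PD-1-positive and PD-1-negative reporters, with wild-type IL-12 as a reference. Make the dilution series wide enough to capture both the wild-type curve and the much weaker untargeted curve.
2. Express the benefit as the isotype fusion's EC50 divided by the PD-1 fusion's EC50. Report this measured value, since it cannot be deduced from how attenuated the payload is.
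3. Check that the two fusions behave alike on the PD-1-negative line. On the positive line, add rising amounts of unfused blocking antibody, which should progressively erase the advantage.
4. Combine equal numbers of dye-labeled PD-1-positive and unlabeled PD-1-knockout activated T cells. Add either fusion, fix after 30 minutes, and measure phospho-STAT4 in each population. An increase over the isotype fusion that is confined to labeled cells shows that the cytokine acts on the cell to which it is anchored.
5. Quantify PD-1 and the IL-12 receptor chains with saturating antibodies and calibration beads. Compare the antigen-to-receptor ratio on the reporters with that on T cells from tumors, because an engineered line can give an unrepresentative picture.

His payload has the properties that make recovery of activity plausible. These routine assays will establish how much he gets, and he can begin with the proteins he has already made.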